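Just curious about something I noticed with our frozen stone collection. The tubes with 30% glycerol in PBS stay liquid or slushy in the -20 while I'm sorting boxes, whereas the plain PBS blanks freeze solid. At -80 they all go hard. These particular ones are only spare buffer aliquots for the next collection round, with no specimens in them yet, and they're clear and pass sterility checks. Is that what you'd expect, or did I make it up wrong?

Yes, that's what you'd expect, and nothing suggests you made it up wrong. At 30%, glycerol lowers the freezing point to roughly -10 to -13°C. As ice forms, the remaining liquid gets richer in glycerol and stays unfrozen, so you get slush at -20, and some tubes supercool and stay liquid. Plain PBS starts freezing just below zero, and -80 is cold enough to harden both.

Your aliquots are fine to use. Just mix them after thawing, and once they hold stones, sort the boxes on dry ice to avoid partial thaws.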